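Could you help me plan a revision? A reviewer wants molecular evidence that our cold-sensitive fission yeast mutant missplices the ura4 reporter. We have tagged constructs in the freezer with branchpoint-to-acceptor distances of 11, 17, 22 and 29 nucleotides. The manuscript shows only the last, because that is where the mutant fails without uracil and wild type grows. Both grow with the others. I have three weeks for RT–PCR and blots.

Most people would harvest the 29-nucleotide pair, but that reporter may give almost no band even in wild type, because growth needs so little product. Thaw all four and run both assays in both strains. Choose the construct with a solid wild-type signal and a clear drop in the mutant, probably 17 or 22, even though both strains grow with it. Use 11 as your detection control, keep 29 for plates, and show the reviewer the full series. If the control works, two blank lanes mean you need a stronger reporter.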